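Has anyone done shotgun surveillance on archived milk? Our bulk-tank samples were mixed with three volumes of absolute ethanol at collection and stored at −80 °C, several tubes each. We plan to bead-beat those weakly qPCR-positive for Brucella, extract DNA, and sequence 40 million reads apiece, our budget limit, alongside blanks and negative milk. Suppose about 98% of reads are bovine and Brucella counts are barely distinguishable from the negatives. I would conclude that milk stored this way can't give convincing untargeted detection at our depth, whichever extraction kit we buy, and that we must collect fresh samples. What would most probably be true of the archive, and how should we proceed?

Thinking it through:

Has storage destroyed the target? That seems unlikely. About 75% ethanol at −80 °C preserves DNA well, and qPCR still finds Brucella. Is poor lysis to blame? Bead-beating should handle that. Could contamination explain the weak signal? The blanks and negative milk will help judge that, but they cannot improve sensitivity.

So what limits detection? With 98% bovine reads, only 800,000 remain for everything else. Brucella is probably a tiny share of those. Bead-beating whole milk releases cow DNA along with bacterial DNA. The result therefore tests total extraction. It says little about kits that remove host DNA first.

Can those kits work after ethanol? They lyse animal cells, digest the exposed DNA, and then open the bacteria. Ethanol damages bacterial membranes, so I might expect the target to be digested too. But does a dead cell necessarily admit a nuclease? No. Ethanol fixes cells and leaves their walls standing, and fixed bacteria often need further permeabilisation before enzymes can enter. Brucella also has an outer membrane that is unusually resistant to detergents. Enough of its DNA may well stay protected.

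Would the gain matter? Dropping the bovine share to 80% would give ten times as many other reads at the same cost. That could lift a marginal signal clear of the negatives. Fresh milk would carry the same host burden anyway.

I think the archive is more likely than not still usable, though the weakest samples may stay out of reach. I would hold off on recollecting. Take spare tubes from a few positives and a negative, pellet them, and wash out the ethanol. Compare host-depleting extraction with your current method by bovine and Brucella qPCR. If bovine DNA falls sharply while Brucella is largely retained, sequence the archive that way. Collect fresh milk only if that pilot fails.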